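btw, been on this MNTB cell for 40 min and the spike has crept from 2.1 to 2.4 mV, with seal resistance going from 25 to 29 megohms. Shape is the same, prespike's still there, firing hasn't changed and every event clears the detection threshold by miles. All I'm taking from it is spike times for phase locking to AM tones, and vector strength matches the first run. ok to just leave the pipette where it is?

Yes, leave it where it is. A slightly tighter seal gives a slightly bigger spike, which is normal over 40 minutes, and with shape, firing and vector strength unchanged, your spike times are fine. Carry on with the AM runs.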